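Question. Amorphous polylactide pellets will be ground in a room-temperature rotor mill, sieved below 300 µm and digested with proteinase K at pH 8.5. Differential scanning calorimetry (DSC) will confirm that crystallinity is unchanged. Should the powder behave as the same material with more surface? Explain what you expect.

Model answer. A glassy solid is being worked hard, and then declared unchanged on the strength of its crystal content. Chains can lose mobility without crystallising, however, and an enzyme may respond to a change that this measurement misses.

In poly(ethylene terephthalate), or PET, grinding can turn readily digested mobile amorphous material into a more resistant rigid amorphous fraction, probably through frictional heat. For polylactide this is only a suspicion. If it holds, digestion will be slower than the added surface suggests, and the polymer's degradability will be underestimated.

Equal crystallinity therefore cannot establish equivalence, and both amorphous fractions need comparing. Run powder and unground pellets in triplicate by DSC, using the first heating. Measure the height of the heat-capacity step at the glass transition, to which only mobile material contributes. Divide it by the step for fully amorphous polylactide to obtain the mobile fraction, then subtract that and the crystallinity from one to obtain the rigid fraction. If mobile material has given way to rigid beyond measurement uncertainty, mill a fresh batch, pre-frozen in liquid nitrogen and kept cold, and test again.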